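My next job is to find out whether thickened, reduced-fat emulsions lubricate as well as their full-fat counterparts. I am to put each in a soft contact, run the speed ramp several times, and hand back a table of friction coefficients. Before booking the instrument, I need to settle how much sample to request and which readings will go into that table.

I'd normally write off ramp one as running-in. But in some thickened mayonnaises, friction falls ramp after ramp, proportionally more with reduced fat, so that habit can nearly wipe out the difference. My emulsions might behave similarly, and rerunning one portion won't give independent replicates anyway.

I therefore need enough for several fresh loadings each. I'll keep every ramp, average across loadings only within each ramp number, and see whether the product gap moves. If drift returns with each loading, my table gets a column per ramp, starting with the first.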